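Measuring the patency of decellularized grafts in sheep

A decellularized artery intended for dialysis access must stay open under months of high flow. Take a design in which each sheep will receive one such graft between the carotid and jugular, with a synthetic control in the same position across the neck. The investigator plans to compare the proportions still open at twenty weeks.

In goats with paired synthetic neck grafts, some need euthanasia within about four weeks for brain swelling with both jugulars narrowed, although laboratories' findings differ. If sheep respond likewise, animals would be lost long before the final measurement.

Check the first few sheep with baseline and weekly jugular Doppler scans and daily neurological observation, under agreed humane endpoints. Bilateral narrowing or any neurological sign requires urgent veterinary review, and single grafts are then the first, unproven, remedy to try. If the sheep thrive and drain well long past a month, retain pairing and keep monitoring.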